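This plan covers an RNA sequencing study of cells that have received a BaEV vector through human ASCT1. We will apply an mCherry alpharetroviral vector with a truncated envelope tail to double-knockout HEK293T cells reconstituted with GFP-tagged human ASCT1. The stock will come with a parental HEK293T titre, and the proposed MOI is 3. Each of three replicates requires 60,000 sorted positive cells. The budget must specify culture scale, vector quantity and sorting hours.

Base the budget on a positive fraction measured in the reconstituted line. The parental titre mainly reflects ASCT2, and entry through human ASCT1 in this system is hundreds of times lower. VSV-G would suit simple delivery but would bypass the route under study.

Test one stock at MOI 0.1, 1 and 3 on target, parental and double-knockout cells, with mock and VSV-G controls. Include MOI 3 with spinoculation at 1,200×g and 23 °C for 2 hours. Count at least 100,000 cells per sample on day 3. Spinning also raises background, so subtract the fraction in identically treated knockouts.

Cells to sort equal cells required divided by corrected fraction and by recovery. With 0.1% positives and 50% recovery, each replicate needs 120 million cells, and the study needs 360 million.

Is this sure to deliver the samples? No. Spinoculation improves entry several-fold but leaves most of the deficit, and scaling the sort is a reasonable approach that remains unproven. Approve sequencing only if the pilot's requirements fit the available vector and sorter hours.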